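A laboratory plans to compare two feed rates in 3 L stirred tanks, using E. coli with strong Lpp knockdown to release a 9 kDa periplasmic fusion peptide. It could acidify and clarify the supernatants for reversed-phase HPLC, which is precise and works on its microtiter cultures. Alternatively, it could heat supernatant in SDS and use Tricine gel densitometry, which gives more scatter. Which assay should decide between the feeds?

The options differ in how thoroughly they break up the sample. When a target lies inside a structure that withstands preparation, only the accessible portion is measured, and precision cannot reveal the omission. Proteins aggregated on beads offer a precedent: cool overnight digestion gives neatly cut peptides but fewer identified proteins than a rapid hot protocol, possibly because the enzyme cannot get inside.

Here the likely shelter is the outer membrane vesicles that the cells shed. Acid probably leaves them closed, so both feeds could appear unproductive, or be ranked by free peptide alone.

The gel should decide. With strong knockdown in stirred tanks, HPLC can miss nearly all the product, and neither microtiter success nor a clear spiked peak excludes this. Pellet the cells, heat otherwise untreated supernatant in SDS sample buffer, and run several dilutions beside a purified peptide series. Quantify the intact Coomassie-stained band within the standards' linear range. HPLC can take over only after matching the gel on early, middle and late samples from both feeds.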